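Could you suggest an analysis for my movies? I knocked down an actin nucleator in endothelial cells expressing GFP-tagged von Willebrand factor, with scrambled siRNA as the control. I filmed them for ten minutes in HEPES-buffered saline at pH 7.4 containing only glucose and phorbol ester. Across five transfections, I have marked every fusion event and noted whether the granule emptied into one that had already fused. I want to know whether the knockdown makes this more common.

Compare the groups directly. Cumulative fusion gets inflated when an actin perturbation is combined with anti-VWF antibody in the medium, probably because trapped cargo stalls membrane retrieval. Your cells were filmed by GFP in neutral saline without antibody, so that interaction cannot occur.

For each transfection, divide cumulative events by all fusion events, then estimate the paired knockdown-minus-control difference with a confidence interval. Score the movies blind. You can attribute a reproducible difference to the knockdown, although live imaging undercounts these events because emptied granules disappear from view.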